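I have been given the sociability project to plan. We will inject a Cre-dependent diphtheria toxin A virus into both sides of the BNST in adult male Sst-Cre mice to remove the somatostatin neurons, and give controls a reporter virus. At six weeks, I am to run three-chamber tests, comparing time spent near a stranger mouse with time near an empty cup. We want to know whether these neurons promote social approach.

These cells are a subset of the BNST's GABAergic neurons, and killing that whole population this way makes male mice epileptic, essentially without exception by two months. Losing only the somatostatin cells might not do it, but I need to look. Those seizures cluster in new surroundings, and a mouse recovering in one chamber could seem unsociable.

I'll film both groups through a move to a fresh cage at six weeks and again at two months. Someone blind to the virus will give modified Racine scores, watching for facial movements, nodding, clonus, rearing and falls. I'll also review unexplained deaths. Quiet films would encourage me, though occasional seizures could escape them.

Should seizure signs or odd immobility turn up, I'll begin with synchronized video and EEG in a subset of each group, from transfer through the three-chamber session. I'll then compute sociability with and without seizures and recovery time. If the mice seize, I'll write up the result as the effect of an ablation that also causes epilepsy. The filming goes on the calendar ahead of the social tests.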